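In white-eyed Drosophila with a mild crumbs allele, bright days with dark nights can make Arl8-positive lysosomal clusters larger and brighter than in controls, without obvious rhabdomere loss. The change requires light and dietary carotenoids, so dimming the lamps to protect these unpigmented eyes may hide it. Anecdotally, even the normal alignment of Arl8 near the rhabdomere bases in controls is reliable only with bright days.

Bright light may load the degradative pathway through rhodopsin turnover, or the defect may need only a daily cycle. The minimum effective brightness isn't established.

To compare Arl8 size and intensity, use 12 hours of light and 12 of complete darkness. Constant darkness erases the difference, as does constant bright light, which makes controls form clusters too. A workable recipe is five or ten days at 25°C on standard cornmeal food, with days of 2,100–2,500 lux. Dissect about six hours after lights-on and confirm that rhabdomeres are intact. In slices at least 1 µm apart, detect spots at least five standard deviations above the regional mean, then normalize each stack's mean spot size and intensity to parallel controls.

In general, too little light can leave a light-dependent phenotype hidden, and too much can mask it by changing the controls. These particular settings are known to work for white-eyed crb^(P13A9), and shouldn't be assumed for other genes, stronger alleles or pigmented eyes. Dark nights do not protect every mutant: white-eyed Vps26, rdgC and culd flies can show damage within four to ten days on cycles of 1,200–2,000 lux. For other mutants, run a pilot, because you could otherwise mistake degeneration for an early change.

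Keep mutants and controls for five days on cycles at your usual brightness and at 2,100–2,500 lux, measured at the vials. Stain for Arl8 and actin, and score blind with flies as replicates. If neither setting separates the genotypes, check control alignment and dietary carotenoids, then try ten days or another marker.

Room light is enough for some other readouts. Two continuous days, followed by 13 hours of darkness, can reveal rhodopsin retention in white-eyed norpA, car and lt mutants, and 30 days at about 500 lux can reveal abnormal lysosomes in intact Vps29 photoreceptors. Constant bright light is right for inducing degeneration in the mild crumbs mutant, or for revealing its reduced Arl8–Rab7 colocalization, which the cycle misses.

For early Arl8 size and intensity changes in this crumbs mutant, keep the bright cycle. For other mutants, choose the dimmest piloted setting that separates the genotypes with rhabdomeres intact, and shorten or dim the exposure if they deteriorate.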